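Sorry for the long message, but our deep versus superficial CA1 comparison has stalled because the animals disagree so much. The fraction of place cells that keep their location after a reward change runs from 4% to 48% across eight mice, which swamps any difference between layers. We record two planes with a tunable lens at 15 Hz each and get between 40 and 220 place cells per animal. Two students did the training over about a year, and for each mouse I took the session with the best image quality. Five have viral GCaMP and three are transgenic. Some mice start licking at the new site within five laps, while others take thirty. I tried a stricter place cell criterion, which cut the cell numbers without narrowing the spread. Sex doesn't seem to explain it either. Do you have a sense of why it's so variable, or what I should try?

I suspect you're comparing mice with different histories and at different stages of learning. Choosing sessions by image quality could give you one animal's first reward change and another's tenth, and the range of five to thirty laps means your maps after the change contain very different mixtures of old and new behaviour.

Start by plotting each mouse's stable fraction against previous reward changes, training days and laps to relearn, marking trainer and indicator. If you use cued belts, also mark whether each session was on the animal's first belt. On a second belt, fields may mostly follow the reward even after days of training, leaving few in place. Results differ between labs and the shift may be small in virtual reality, so check whether your low values actually come from later belts. With eight mice, only a strong pattern will show.

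Then select sessions by a fixed rule, such as the first reward change in the first environment, and compare equal numbers of laps, say fifteen before the change and fifteen after licking has shifted. Use running periods only and analyse cells near either reward site separately. Ask both students how they trained, including any belt swaps, since different cues or shaping can lead mice to anchor their maps to reward or to landmarks.

The next candidate is measurement quality. Calculate the same stable fraction between two blocks of laps before the change, and get a chance level by shuffling cell identities, since 4% may well be at or below chance. If a mouse is already unstable without a reward change, look for axial drift, weak signals or errors in the position signal. If the low values cluster in viral animals, check time since injection and exclude cells with filled nuclei or slow transients. Sampling alone gives standard errors of only about three to eight percentage points, so it can't explain your spread, and I'd return to your original place cell criterion.

Your layer comparison may still be recoverable as it stands. Because both planes are recorded together, calculate deep minus superficial within each mouse, which cancels much of the shared variation. Then include every usable session in a mixed logistic model, with layer, experience and environment order (if it varies) as predictors, random intercepts for mouse and session, and a layer effect that varies by mouse. Check depth labels too, because the curved cell layer can put both populations in one plane. If the differences still straddle zero, report the confidence interval and use it to size a uniformly trained cohort.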